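A blank dye test on pooled seawater extracts seems to say that positively charged surfactants are absent. They may only be masked by negatively charged ones, which probably pair with them and keep the dye off. Whenever a sample's other contents can suppress detection, a difference in those contents can pass for a difference in the target.

**Exercise**

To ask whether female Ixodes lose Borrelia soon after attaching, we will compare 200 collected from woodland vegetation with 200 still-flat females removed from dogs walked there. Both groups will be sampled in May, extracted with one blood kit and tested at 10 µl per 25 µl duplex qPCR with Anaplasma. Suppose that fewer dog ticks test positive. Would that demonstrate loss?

**Solution**

Borrelia DNA is the potentially masked surfactant, and the masking agent is something unidentified that seems to accompany attachment. Even flat ticks from hosts can inhibit qPCR, wiping out a target in some extracts without delaying Cq in others. This could mimic clearance, although reports from different laboratories conflict.

Check 40–50 negative dog-tick extracts at 2, 5 and 10 µl, spiking both targets and including a spike-only control. Vegetation ticks cannot stand in for them. Count each target's failures, select a volume with none, probably 2 µl, and compare both groups afresh at that volume in duplicate.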